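Mac-2 (galectin-3) is often used to measure total macrophage content in atherosclerotic plaques, but it misses many cells that carry the macrophage marker CD68, or RAM11 in rabbits. The missed share is higher in advanced mouse and rabbit plaques than in early ones, and in unstable human plaques than in stable ones. In advanced mouse plaques, expect it to miss most CD68-positive cells.

Interventions shift this too. Pravastatin in mice and cholesterol withdrawal in rabbits shrink the Mac-2-negative population. Deleting Mmp12 in mice lowers CD68 staining while raising the Mac-2-positive share. It follows that Mac-2 alone could shrink, hide or even reverse a difference between groups: a plaque with half as many CD68-positive cells and twice the positive share has just as many double-positive cells.

Why the plaque cells lack Mac-2 is unsettled. They may be macrophages that have lost galectin-3: many human macrophages cultured with GM-CSF lack it, and MMP12 cleaves it in vitro. Alternatively, they may be smooth muscle cells that have acquired CD68, although staining of advanced mouse and human plaques gives no sign of this. CD68 is the broader marker, but it shouldn't be counted on as a true macrophage total.

When comparing stages, treatments or genotypes, this is a workable approach:

1. Co-stain for CD68 (RAM11 in rabbits) and Mac-2, with a nuclear stain and matched IgG controls.
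2. Count cells across the whole plaque cross section. Three to five sections per mouse works.
3. Report CD68 content and, separately, the fraction of CD68-positive cells that are also Mac-2-positive. Compare both between groups.
4. Check for overlap between CD68 and smooth muscle actin. Finding none doesn't exclude a smooth muscle origin, because those cells can lose actin. Establishing origin takes lineage tracing.

The mismatch holds in brachiocephalic plaques of fat-fed male Apoe-deficient mice, aortic plaques of cholesterol-fed rabbits and human coronary plaques. It is smaller in early lesions, but don't assume it is negligible there. It isn't established for the mouse aortic root, Ldlr-deficient mice or female mice, so run the same check in those settings.

Consider Mac-2 as a stand-in for CD68 only when your own sections show that the positive fraction is high and similar across groups, and that few Mac-2-positive cells lack CD68. Otherwise, report each marker by name. If you have only Mac-2 data, call the result Mac-2-positive area, leave total macrophage content undetermined, and co-stain spare sections before concluding that it did or didn't change.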